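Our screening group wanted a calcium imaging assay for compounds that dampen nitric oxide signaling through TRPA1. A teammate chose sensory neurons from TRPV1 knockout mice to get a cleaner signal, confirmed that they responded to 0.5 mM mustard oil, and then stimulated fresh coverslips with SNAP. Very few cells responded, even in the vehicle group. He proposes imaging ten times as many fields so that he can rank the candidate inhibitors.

Neurons lacking TRPV1 can also lose nearly all their TRPA1-mediated responses to SNAP, even when concentrated mustard oil still works. The remaining responders, around one cell in a hundred, may be no more frequent than in double knockouts. More fields could therefore mean ranking compounds against background.

He should first compare response amplitudes and frequencies in wildtype, single knockout and double knockout cultures. Include wildtype cells given 1 µM BCTC three minutes before SNAP. Acute TRPV1 blockade should preserve most slow responses, and if 100 µM AP-18 removes those, he has a better screening preparation.

To investigate the knockouts, pretreat them for ten minutes with 100 µM forskolin and 50 µM m-3M3FBS. Recovery over untreated cells points to TRPA1 that had lost TRPV1's support, provided sensitized double knockouts stay at background and respond to ATP.

This behavior is not widely established and reports conflict, so he needs to verify it locally. Any replacement stimulus needs its own pilot, as lidocaine and hemin both activate plenty of neurons without TRPV1.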